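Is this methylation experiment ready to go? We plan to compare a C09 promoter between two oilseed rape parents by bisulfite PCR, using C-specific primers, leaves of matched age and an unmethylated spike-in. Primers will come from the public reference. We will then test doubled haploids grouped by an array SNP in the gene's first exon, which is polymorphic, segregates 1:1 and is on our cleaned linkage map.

Best answer: Most people will ask about incomplete bisulfite conversion, but your spike-in will measure that.

I would ask about an earlier step. You are comparing a property of a sequence in two backgrounds, with only an indirect signal to say that it exists in both. When a similar sequence is available, that signal can outlive its target. Cleaning the data makes matters worse, because real absence looks like technical failure and gets deleted.

If one parent has an A-subgenome duplicate in place of this piece of C09, your primers will have no proper template in that parent or in half the progeny. Bisulfite PCR is temperamental enough that you could spend weeks blaming degraded DNA. Relax the conditions, and you might amplify the A promoter and report its methylation as an allelic difference.

A SNP in this crop can give contrasting parental calls and a perfect 1:1 ratio from within a segment that one parent lacks. The probe apparently picks up the homoeologue. How often this happens is unknown, but two cheap checks should come before you convert any DNA.

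Open the genotypes as they were before cleaning, and sort by physical coordinate. Look around your gene for consecutive markers with no call in one parent and the same half of the lines. Scattered blanks more likely mean poor DNA or probe mismatches, but a shared block is suspicious even with a few working SNPs inside it.

Then, using untreated parental DNA, amplify a nearby stretch with primers matching both subgenomes, and Sanger sequence across positions where A and C differ. A-only peaks suggest that C is gone. If the neighbours call normally and both parents give double peaks, order your bisulfite primers.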